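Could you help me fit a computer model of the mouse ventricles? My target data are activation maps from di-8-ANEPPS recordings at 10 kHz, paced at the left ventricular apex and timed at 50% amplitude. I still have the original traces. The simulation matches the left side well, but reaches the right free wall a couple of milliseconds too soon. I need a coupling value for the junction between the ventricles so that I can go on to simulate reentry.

Most people would lower the coupling until the maps agree, but that could build an optical artifact into your model. First inspect the right ventricular traces. A slow second phase, probably from the septum behind the thin wall, can make 50% times about 2 ms late, which would cover your mismatch. If it is present, rebuild all targets from the derivative peak on the initial fast rise. This removes roughly half the bias, though evidence for these sizes is limited. Fit both versions, and require electrode confirmation before adding a slow junction.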